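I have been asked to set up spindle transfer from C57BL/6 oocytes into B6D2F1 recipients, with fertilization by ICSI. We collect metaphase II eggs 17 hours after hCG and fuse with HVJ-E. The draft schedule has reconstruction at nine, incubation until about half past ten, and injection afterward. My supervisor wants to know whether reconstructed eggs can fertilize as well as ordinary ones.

That incubation bothers me. Eggs this old activate easily, and pipetting and fusion probably let calcium in. Some could be in anaphase before I pick up a sperm, so I would partly be measuring my schedule.

I'll move ICSI to the front and take only a few eggs at once, so that nothing waits. Each intact B6D2F1 egg gets its sperm well clear of the spindle, followed at once by 5–10 minutes in cytochalasin B. I'll use just 2.5 µM, because leftover drug can block polar body extrusion. Then I'll enucleate with a 15 µm pipette and collect the C57BL/6 spindle with a 12 µm one. Half of that karyoplast touches HVJ-E for 40–60 seconds before I hold it against the recipient membrane for 3–5 minutes. Fused eggs get a thorough wash.

My score will be the fraction of reconstructed eggs showing two pronuclei and a second polar body, set beside ICSI alone. Not every lab sees a benefit, so I'll also run the draft schedule on age-matched eggs each morning.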